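Seeing several fluorescent proteins leave their compartment late in long-starved cells, a hasty reader would declare export generally slow. But if each was held by the same tether and freed with biotin, starvation may simply have slowed the release. Cargo that needs no trigger can be moving normally.

Bacterial classification has a similar trap. Several tree-building methods can put a sequence in the same wrong genus, because all work from one faulty alignment of reference genes. In both fields, apparently separate witnesses rely on a single source.

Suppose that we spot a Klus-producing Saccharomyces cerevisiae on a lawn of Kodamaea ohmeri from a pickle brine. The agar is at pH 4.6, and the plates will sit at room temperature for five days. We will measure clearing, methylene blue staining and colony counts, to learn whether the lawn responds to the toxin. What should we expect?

The three measurements correspond to the cargoes, or the trees, and their common tether is harm: each registers only inhibition or death. They may well all be negative, inviting the conclusion that nothing happens. Unlike a bad alignment, though, they contain no error to repair. They need a companion that sees something else.

At least one strain of this species passes all three tests, yet with longer incubation forms a white, raised halo enriched in elongated cells. Your isolate may do likewise, so keep the plates. Timing is poorly established, and looking every two days for two weeks is only a starting point. Suspend cells from beside the spot and from distant lawn in buffered saline, and count elongated and normal forms. Since starvation also causes elongation, spot a toxin-cured derivative alongside, and credit the toxin only if the halo is absent there.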